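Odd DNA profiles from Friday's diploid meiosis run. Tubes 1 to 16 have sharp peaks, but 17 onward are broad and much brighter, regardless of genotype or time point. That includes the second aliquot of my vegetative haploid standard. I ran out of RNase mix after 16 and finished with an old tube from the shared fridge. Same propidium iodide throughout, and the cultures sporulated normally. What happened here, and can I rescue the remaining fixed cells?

The old RNase almost certainly failed. Propidium iodide also stains RNA, so incomplete digestion gives bright, broad peaks. Your haploid standard changing at the same point rules out a biological explanation, and the fixed cells should be fine.

Make fresh RNase A from a trusted DNase-free stock. Take about 2 to 3 million ethanol-fixed cells per sample, wash in 50 mM sodium citrate at pH 7, and resuspend in 0.5 ml of the same buffer with 0.1 mg/ml RNase A. Incubate at 37°C for at least two hours, or overnight if convenient. Add 0.5 ml of citrate containing 8 µg/ml propidium iodide, then sonicate briefly before running. If you have only the stained samples left, wash, digest and restain those the same way, which usually works if they've been kept cold and dark.

Try the standard and one bad sample first, alongside a good one from tubes 1 to 16. If the peaks sharpen and the standard returns to its original position, process the rest. If they stay broad, digest overnight with 0.5 mg/ml RNase. Should even the good sample look bad, clean the cytometer and check it with beads.

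Rerun each complete time course together if you have enough cells, since Friday's bad profiles can't be corrected by rescaling.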